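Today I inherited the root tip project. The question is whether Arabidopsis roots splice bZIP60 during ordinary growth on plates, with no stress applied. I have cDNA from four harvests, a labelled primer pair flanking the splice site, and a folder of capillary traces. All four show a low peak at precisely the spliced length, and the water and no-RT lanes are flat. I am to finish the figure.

Unspliced bZIP60 template can produce a spliced-length peak by itself, probably because the polymerase has trouble with the double hairpin. That would happen in every harvest, so their agreement tells me little. The flat controls don't help either, as they contained no unspliced template to miscopy.

What I am missing is genomic DNA. I'll repeat the PCR with several genomic reactions at about the roots' unspliced input, under identical conditions and on one capillary run. Whatever appears at the spliced position there is my background, B.

I also suspect the big peak is saturated, which a template dilution will show. If I can't get both peaks linear, I'll process roughly 1 to 1,000 copies of in vitro spliced transcript like the samples and fit the linear range. Copies per microgram are then interpolated copies times cDNA dilution, divided by micrograms of RNA, minus B on that scale.

An IRE1 double mutant should correct to about zero, and DTT-treated roots should be clearly positive. Unless untreated roots top the background by three standard deviations, my legend will read "no splicing detected above background."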